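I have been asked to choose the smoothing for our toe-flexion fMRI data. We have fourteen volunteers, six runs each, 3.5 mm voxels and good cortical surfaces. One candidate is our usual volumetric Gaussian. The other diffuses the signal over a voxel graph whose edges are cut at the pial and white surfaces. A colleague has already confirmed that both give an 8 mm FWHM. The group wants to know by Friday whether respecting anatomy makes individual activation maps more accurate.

What does that confirmed FWHM buy me? It says how far signal spreads along the connections that exist. My voxels are about as thick as cortex, so the cut graph is nearly a sheet, with far fewer voxels to average. If my score punishes blur, diffusion could win just by doing less. Above all, I need an unsmoothed baseline and a Gaussian that removes the same amount of noise.

I'll start by processing the data with no smoothing and with both methods at 3, 6, 8 and 12 mm. Three runs will form the reference and the other three will be tested. An unsmoothed reference containing the test runs would share their noise and probably reward leaving it in.

Next I'll push many realizations of unit-variance white noise through each person's own grid and graph, including resampling, which adds smoothness itself. At every gray matter voxel, the effective number of voxels averaged is N = 1/(variance across realizations). Then I'll narrow the Gaussian until its median N equals that of diffusion. Real noise is spatially correlated, so I'll check this approximate match against residual variance in the real fits.

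Now I can plot Dice, correlation and absolute error against N. If both methods lie on one curve, the amount of averaging is enough to explain the gap. If diffusion does better at matched N, I have support for anatomy. If neither beats the unsmoothed data, I must say that the winner only degraded agreement less.

I'll tabulate between-run reliability and the share of active voxels in gray matter separately, since a map can become more repeatable without becoming more accurate.

If the controls aren't ready by Friday, the most I can claim is better agreement at equal FWHM, possibly from weaker smoothing. Whatever happens, I won't extend the verdict to finer scans, where constraints probably help most.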